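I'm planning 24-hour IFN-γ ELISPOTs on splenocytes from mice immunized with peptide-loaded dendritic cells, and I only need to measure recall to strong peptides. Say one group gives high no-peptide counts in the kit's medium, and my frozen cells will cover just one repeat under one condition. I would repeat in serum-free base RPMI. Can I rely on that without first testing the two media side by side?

Yes. Base RPMI without serum supports 24-hour peptide recall by mouse splenocytes, which is what you need. A kit medium can produce high background in a single immunization group, and cells affected in this way give very low background in RPMI while still responding well to peptide.

Move every group to RPMI, including the clean ones, so that medium does not become a difference between treatments. Simply subtracting the original background is a poor substitute, as any responding cells that also make spots without peptide would be subtracted away.

Supplement the RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual sodium pyruvate and penicillin-streptomycin. Use 400,000 cells per well and 20 µg/mL matching peptide, alongside irrelevant-peptide, no-peptide and positive-control wells. Keep to 24 hours, since this medium is not established for longer incubations, and otherwise follow the kit.

Report each mouse's no-peptide counts, without presenting the original high ones as evidence of activation in vivo. Then compare recall across groups using the RPMI run.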